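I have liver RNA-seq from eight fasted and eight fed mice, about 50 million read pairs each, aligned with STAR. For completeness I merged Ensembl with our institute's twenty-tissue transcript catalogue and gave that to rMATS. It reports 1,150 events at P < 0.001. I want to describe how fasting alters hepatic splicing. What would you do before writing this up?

A table like yours arises when rMATS derives candidate events from the annotation and then counts reads against them. Brain or testis isoforms therefore create comparisons even in liver. The same reads can yield substantially more significant calls, some real and some involving paths liver never makes, probably because those paths borrow reads from shared junctions. Even P < 0.001 lets some through.

The essential job is to establish both paths of every call. Each should fit a transcript known from liver long reads or independent liver evidence. Failing that, pool STAR's junction counts across fasted and fed mice, which preserves true switches, and demand split reads at every defining junction. Check a cassette exon's two inclusion junctions separately, since their sum can conceal a zero.

Also repeat rMATS on the same BAMs with isoforms supported in either diet group. Pair events by coordinates, allowing reversed labels, and flag catalogue-only calls for inspection without automatically deleting them. Give each run's unsupported fraction at several read minimums. These checks are not a validated filter, so test headline events by RT-PCR.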